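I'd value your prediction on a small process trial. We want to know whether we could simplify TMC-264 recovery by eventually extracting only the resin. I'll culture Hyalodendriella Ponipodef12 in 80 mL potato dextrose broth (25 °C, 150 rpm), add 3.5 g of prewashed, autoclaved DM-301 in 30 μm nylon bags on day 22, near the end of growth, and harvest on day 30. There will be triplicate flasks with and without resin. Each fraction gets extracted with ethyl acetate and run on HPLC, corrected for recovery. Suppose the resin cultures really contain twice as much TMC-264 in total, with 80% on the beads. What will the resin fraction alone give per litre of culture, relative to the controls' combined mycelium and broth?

Let's call the controls' combined mycelium and broth yield C per litre. The resin cultures contain 2C, and the beads hold 80% of that, or 1.6C. Now we check whether anything makes the measured comparison differ from the true one.

The resin could change growth by adsorbing nutrients or removing inhibitory products. But we add it near the end of growth, and any such effect is already included in the stipulated doubling. It would matter for explaining why production rose, but yield per litre remains the right process comparison.

Extraction losses need not cancel, because beads, mycelium and broth release the compound differently. To erase the advantage, we would have to underestimate the resin fraction by about 38% relative to the controls. We are correcting each fraction for recovery, so an error that large is unlikely, provided the resin recovery comes from compound actually adsorbed onto beads. We should also divide both arms by the original 80 mL, since evaporation and liquid held in the bags can alter the harvested volume.

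We therefore expect the resin alone to give about 1.6 times the controls' combined yield per litre, or 60% more. The remaining 0.4C stays in the mycelium and broth, so extracting only the resin sacrifices a fifth of those cultures' product while still beating full extraction of the controls. That supports the simpler process, with the mass we actually isolate being 1.6C multiplied by the resin's extraction and purification recovery.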